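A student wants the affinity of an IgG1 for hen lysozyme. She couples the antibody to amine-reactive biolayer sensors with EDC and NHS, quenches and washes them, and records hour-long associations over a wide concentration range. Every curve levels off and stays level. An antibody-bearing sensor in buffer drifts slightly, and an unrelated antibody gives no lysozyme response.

**1. When can a buffer reference leave a misleading plateau?**

It can when antigen binding speeds an antibody's release from protein A or an Fc receptor. The reference misses that extra loss, which offsets binding.

**2. Could that happen here?**

No. EDC and NHS attached her antibody covalently, so there is no capture interaction for lysozyme to weaken.

**3. How should she proceed?**

She should subtract the reference as usual and fit the plateau responses to Req = Rmax·C/(KD + C), where C is lysozyme concentration. No release test is needed.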